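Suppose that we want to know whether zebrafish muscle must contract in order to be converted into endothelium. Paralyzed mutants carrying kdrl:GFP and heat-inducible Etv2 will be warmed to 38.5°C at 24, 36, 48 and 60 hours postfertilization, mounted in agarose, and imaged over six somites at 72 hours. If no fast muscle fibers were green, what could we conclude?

Any negative result here would come from a single, heavy level of treatment. Output often climbs with input and then falls as unwanted effects take over, so an absence can mean that the best level has been passed. Implant coatings offer an example: a very short polymer layer can prevent scarring, while a thick one provokes more than a bare surface, probably because it is rough.

In the embryo, what accumulates is exposure to Etv2, a factor that normally acts only briefly. Four inductions would understate the muscle's ability to convert, and we would blame paralysis for a failure that moving siblings would share.

We could therefore conclude nothing about contraction. Four shocks 12 hours apart essentially abolish the ectopic kdrl:GFP that one shock produces, although the mechanism is unsettled. This is a fact about the fish, since human cultures can convert under several days of unbroken ETV2 and should be tested that way too, with and without withdrawal. Redesign the experiment around one 30-minute shock at 24 hours, heating mutants and moving siblings together. Include heated embryos without the Etv2 transgene, and interpret a dark mutant trunk only if the moving, induced siblings have green fibers.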